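Assays of the copper enzymes called LPMOs are meant to show how well they cut polysaccharides. I read that phosphate buffer slows the activation of some and shortens their working life in peroxide-driven reactions. The final yield then understates the enzyme, even when the initial rate seems fine.

I also read about a charged dye that makes hydrogen under light only when aggregated. Concentrated ascorbate, there to donate electrons, can dissolve it, probably by replacing its counterions. In each case, a bulk ingredient helps determine the result, and faithful repetition would never reveal this.

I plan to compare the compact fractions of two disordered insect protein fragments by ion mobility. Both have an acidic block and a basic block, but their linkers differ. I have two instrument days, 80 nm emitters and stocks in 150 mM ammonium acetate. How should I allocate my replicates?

Before counting replicates, I should notice that all would share one concentrated medium. Ammonium acetate stands where phosphate and ascorbate stood, though it would act by screening the blocks from each other. Both fragments might open up, and I could measure a very reproducible lack of difference.

In a disordered protein compacted by opposite charges, even this volatile salt favours extended, higher-charge ions. The size of the shift may vary with sequence, so my fragments need a pilot. Adding a salt restores the dye, but here NaCl should make matters worse despite its adducts.

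On day one I'll run both fragments at 20, 100 and 150 mM, with identical emitter sizes and settings, summing intensity-weighted distributions across charge states. If the compact fractions rise on dilution, day two's independent replicates all go at 20 mM.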